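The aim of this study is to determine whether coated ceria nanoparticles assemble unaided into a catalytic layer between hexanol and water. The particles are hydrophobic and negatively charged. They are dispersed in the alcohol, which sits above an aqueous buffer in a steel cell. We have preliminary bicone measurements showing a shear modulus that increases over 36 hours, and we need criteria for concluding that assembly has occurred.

The modulus alone will not count as evidence, because loose sediment also raises it. Hexanol absorbs water, which may cause dense particles to aggregate and collect on the interface without adsorbing. Persistence after presaturation will not count either, as wet oil could accelerate deposition. This concern comes indirectly from silica in octanol and must be tested for ceria.

The primary control will be settling in steel vessels filled to the cell's oil depth. We will sample haze and supernatant concentration over 36 hours in four conditions: dry hexanol, partly wet hexanol, saturated hexanol, and dry hexanol over buffer. Deposited monolayers will be estimated as N ≈ ΔcH/(0.6ρd), from lost mass concentration Δc, oil depth H, and particle density ρ and diameter d. Should water increase settling, rheology will start from dried oil and be interpreted only until deposition becomes appreciable.

A claim of assembly will require pendant drop tension below the particle-free blank, with impurities ruled out. We will examine several pH values and include positively charged ceria as a control. Unchanged tension with haze and no plateau will be classified as probable sedimentation, although sparse adsorption would remain possible.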